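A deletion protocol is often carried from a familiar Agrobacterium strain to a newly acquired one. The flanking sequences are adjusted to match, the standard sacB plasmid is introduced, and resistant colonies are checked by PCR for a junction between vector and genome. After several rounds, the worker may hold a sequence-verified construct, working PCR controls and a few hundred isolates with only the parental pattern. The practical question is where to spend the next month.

That month is best spent rebuilding the donor so that it replicates. Success with non-replicating vectors depends on the strain, and these isolates show no first crossover. Picking more is unlikely to help, while counterselection acts only on a later step.

The new plasmid has two separately labeled parts. The part to be kept lies between 1 kb homology arms and consists of spectinomycin resistance and sfGFP within direct FRT repeats. The part to be discarded is a border-free pVS1 backbone bearing sacB, another resistance marker and a red chromoprotein. Both labels matter, because a replicating plasmid makes cells resistant without recombining.

Establish the plasmid under selection, then release several clones into antibiotic-free broth overnight to permit its loss. Spread them on M9 with spectinomycin and 10% sucrose. Expect a tenth of the survivors, and possibly far more, to retain the backbone. Restreak green colonies and keep those that never redden. Flp later reduces the cassette to a single FRT scar.

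Why this design helps has not been firmly established, so before excision, prove each replacement by amplifying from outside the two arms.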